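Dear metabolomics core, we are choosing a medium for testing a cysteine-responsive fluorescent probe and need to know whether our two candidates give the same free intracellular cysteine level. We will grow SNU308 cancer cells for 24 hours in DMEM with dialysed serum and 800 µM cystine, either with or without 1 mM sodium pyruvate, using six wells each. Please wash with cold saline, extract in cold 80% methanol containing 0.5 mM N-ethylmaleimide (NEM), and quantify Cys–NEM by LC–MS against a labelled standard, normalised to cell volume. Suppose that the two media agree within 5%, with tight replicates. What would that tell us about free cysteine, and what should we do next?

Agreement that close would be persuasive only if Cys–NEM represents the same pool in both media, so we should follow the cysteine through the extraction. Oxidation is the usual worry, and immediate alkylation in cold methanol addresses it. NEM at 0.5 mM supplies 500 nmol per millilitre, against perhaps tens of nanomoles of soluble thiol in a well, so exhaustion is unlikely. Residual medium carries mainly cystine, which NEM does not label, while the standard and volume normalisation cover ion suppression and differences in growth.

Pyruvate is harder to dismiss, because it is both our variable and a reaction partner for cysteine. The two reversibly form a hemithioketal, which can close to a thiazolidine. With 800 µM cystine driving uptake, we could have an appreciable bound pool, and it would probably be larger with added pyruvate. NEM removes free cysteine irreversibly, pulling those equilibria towards release. We could therefore count cysteine that was bound in the living cell as free.

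Would that bite here? Cold slows ring opening, and we do not know how much adduct forms or how much would revert before injection. But cells with less free cysteine and more adduct could yield the same Cys–NEM, with excellent replicates. A labelled standard would not expose this, since it cannot tell where the unlabelled cysteine came from. The probe might meanwhile respond differently in the two media. Looking for the adduct in NEM-treated extracts would be unconvincing, as the reagent may already have consumed it.

We would have shown equal NEM-recoverable cysteine, with equal free cysteine still unproven. Release from pyruvate adducts is a credible risk, though I cannot say how large. Before treating the media as interchangeable, we should extract matched wells from both with and without NEM and promptly quantify the cysteine–pyruvate thiazolidine against an authentic standard, checking whether NEM removes enough to conceal a difference.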